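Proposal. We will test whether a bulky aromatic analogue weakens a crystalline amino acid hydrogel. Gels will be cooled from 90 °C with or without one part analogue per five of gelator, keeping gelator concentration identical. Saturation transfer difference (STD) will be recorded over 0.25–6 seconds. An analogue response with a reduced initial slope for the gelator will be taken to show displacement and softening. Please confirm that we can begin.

Review. Reviewers will look first for dilution of the gelator, which your matched concentrations exclude.

Less secure is the premise that two molecules are sharing a limited receptor, when this receptor is an aggregate that either might help to build. Aggregates gain and lose sites, and the signal they pass to solution depends on turnover as well as occupancy.

Your analogue could meet both criteria by co-assembling, probably slowing gelator release as it does so. Bulk and visible exchange are no protection, and you might report softening in a stiffer gel.

Please revise before starting, because reduced gelator STD does not distinguish stiffening, softening and no effect. Add dissolved gelator concentrations from fully relaxed proton spectra with a coaxial standard, and carbon-13 cross-polarisation magic angle spinning (CP/MAS) on wet samples. Analogue STD with broad CP/MAS peaks supports incorporation. Weak STD without those peaks suggests surface contact. Neither signal, with more gelator dissolved, predicts softening. Check whichever assignment emerges against rheology, treating changes near 10% as possible noise.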